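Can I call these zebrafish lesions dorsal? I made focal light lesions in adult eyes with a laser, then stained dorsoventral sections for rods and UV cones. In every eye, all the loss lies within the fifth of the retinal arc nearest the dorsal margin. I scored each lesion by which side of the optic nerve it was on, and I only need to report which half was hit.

Yes, keep your scoring and report them as dorsal. The zebrafish nerve head sits ventral of the middle of the retinal arc, which causes trouble when damage falls between those two points. That happens with the central band produced by diffuse light, where mostly ventral rod loss can be labeled dorsal. Your lesions are confined to the most dorsal fifth, well beyond both landmarks. Either divider puts all the rod and UV cone loss in the same half, so there is nothing to remeasure.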